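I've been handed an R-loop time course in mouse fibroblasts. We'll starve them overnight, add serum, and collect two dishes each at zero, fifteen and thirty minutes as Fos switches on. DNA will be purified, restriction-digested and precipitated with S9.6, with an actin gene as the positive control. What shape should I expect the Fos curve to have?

Every point on that curve depends on two things, how much structure formed and how much withstood the workup. Extraction wears away weak associations more than strong ones, so treating samples identically needn't make them comparable. I remember this from Toxoplasma staining, where the same mild detergent strips a protein from the border of old cysts more readily than young ones, for reasons still unproven, and creates an apparent relocation.

For me, the easily lost material could be RNA newly paired at Fos, while actin hybrids might hold throughout. The curve could be flattened, and I'd conclude that induction makes no R-loops. I can't deduce that Fos hybrids are fragile. But in yeast, S9.6 precipitation can miss an abruptly induced gene while a constitutive control works, probably because unfixed hybrids fail during extraction.

I'll therefore pilot zero and fifteen minutes with R-ChIP alongside, trapping FLAG-tagged RNase H1 on its targets inside cells. I'll start with 1% formaldehyde for ten minutes in the warm dish, quench with glycine, sonicate and pull down the tag. If Fos signal rises above both intergenic DNA and serum-stimulated empty-vector cells while S9.6 stays flat, I'll run the full time course by R-ChIP.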